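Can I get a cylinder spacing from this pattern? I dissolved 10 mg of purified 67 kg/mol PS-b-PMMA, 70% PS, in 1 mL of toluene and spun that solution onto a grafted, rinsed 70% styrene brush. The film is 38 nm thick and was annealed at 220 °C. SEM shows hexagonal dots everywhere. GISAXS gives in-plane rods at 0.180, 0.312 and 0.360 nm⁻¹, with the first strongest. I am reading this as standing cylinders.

Yes, and your reading is sound. The usual brush rule becomes unreliable when a large share of the film, around half, is homopolymer of about 1 kg/mol. Those chains probably collect at the substrate and can make cylinders lie flat on this very brush. The strongest in-plane peak then falls near 0.866 times the true primary position.

Your casting solution contained only copolymer and solvent, so that cause is absent. About 70% styrene is the normal choice for standing up PMMA cylinders in a neat film.

Index the pattern as usual. Your peaks are in the ratio 1:√3:2, as expected for a hexagonal lattice in the film plane, and the dots agree. Taking q* = 0.180 nm⁻¹ gives a row spacing of 2π/q* = 34.9 nm. The center-to-center distance is 2/√3 times that, or 40.3 nm.

Report vertical cylinders about 40 nm apart, and state that you are quoting the center-to-center distance.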